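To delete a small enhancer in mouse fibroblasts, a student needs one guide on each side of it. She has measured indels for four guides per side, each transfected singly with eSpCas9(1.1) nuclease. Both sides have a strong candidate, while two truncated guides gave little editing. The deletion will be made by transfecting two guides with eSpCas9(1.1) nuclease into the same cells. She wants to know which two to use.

Start from what produces an indel. The nuclease cuts one strand with HNH and the other with RuvC, and repair leaves a scar. A low score can therefore reflect trouble with either domain.

Paired D10A nickases use only HNH, which may explain why weak nuclease guides sometimes succeed there. Such pairs need screening directly with the nickase.

Her deletion, however, uses the very nuclease she tested, and each flank needs a complete break. The ranking therefore applies. She should combine the strongest guide from each side, check predicted off-targets, and confirm the deletion by junction PCR and sequencing.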